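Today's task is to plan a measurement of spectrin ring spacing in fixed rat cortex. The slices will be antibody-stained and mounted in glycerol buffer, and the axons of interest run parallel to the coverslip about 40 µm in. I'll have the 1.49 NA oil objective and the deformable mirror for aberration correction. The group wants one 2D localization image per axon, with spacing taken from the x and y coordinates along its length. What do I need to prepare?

An oil objective, glycerol-mounted brain and a depth of 40 µm make me think of the trouble with astigmatic 3D imaging. There, height comes from the difference between a spot's x and y widths. A fixed astigmatism setting loses that information at depth, even with correction, and the amplitude has to rise with depth for focal planes to stitch.

But this job uses only x and y. I won't read any z position from spot shape, and I have no planes to merge. I therefore need no added astigmatism, and simulating amplitudes would contribute nothing to the spacing.

The adaptive correction is still useful, because it improves detection and lateral resolution at this depth. I'll focus on an axon, correct the aberrations there and record the blinking series. After fitting spot centres and correcting drift, I'll project the localizations onto the axon's long axis and take the period from the autocorrelation of that profile.

I'm going ahead with ordinary 2D acquisition, with the mirror used for correction alone.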